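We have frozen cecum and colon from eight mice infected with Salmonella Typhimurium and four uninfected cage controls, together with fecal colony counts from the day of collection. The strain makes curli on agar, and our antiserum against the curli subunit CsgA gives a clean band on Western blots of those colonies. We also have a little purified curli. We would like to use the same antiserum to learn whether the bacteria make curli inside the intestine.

Start from how a band arises. CsgA is stacked into amyloid fibers that survive boiling SDS and are too large to enter a gel. Formic acid frees the subunits, so band intensity reflects the amount of curli multiplied by the fraction released. Unreleased material that gets loaded stays in the well.

For colonies, one acid treatment usually releases enough. In gut tissue, that fraction can be nearly zero, possibly because debris shields the fibers. A blank monomer position therefore fits both absent curli and intact curli. To distinguish them, you must increase release by repeating the treatment, and blot the wells to see what remains. Allow a little over three days.

1. Grind cecum and colon separately under liquid nitrogen. Cecum often gives more signal.
2. Boil 50 mg of powder for 10 minutes in 500 µL of SDS sample buffer. Pellet at 25,000 × g for 5 minutes and wash twice with 500 µL of water.
3. Disperse the pellet in 500 µL of 90% formic acid in a fume hood. Freeze everything at −80°C for 1 hour and lyophilize for 24 hours in acid-compatible equipment.
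4. Perform step 3 three times in total, always with fresh acid.
5. Resuspend in 50 µL of 1× SDS sample buffer, spin at 25,000 × g for 2 minutes, and immediately load 20 µL of supernatant, unboiled, beside acid-treated purified curli.
6. Run a 5% stacking, 12% resolving gel, transfer with the wells attached, and probe for monomer at 15–17 kDa and dimer at twice that.

Signal confined to the well calls for further rounds. Process uninfected tissue identically to check specificity there too. Purified curli may dissociate more easily, so its band cannot prove adequate treatment. Three rounds rests on limited, qualitative evidence, which you can check by following signal from well to bands in equal aliquots given zero, one and three rounds. Finally, read negatives against your colony counts, because sparse colonization may escape detection.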